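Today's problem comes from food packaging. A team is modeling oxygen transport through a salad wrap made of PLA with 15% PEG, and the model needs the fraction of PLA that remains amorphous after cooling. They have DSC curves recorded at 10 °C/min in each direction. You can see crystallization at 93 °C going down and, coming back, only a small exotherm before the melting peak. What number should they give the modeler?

Calculate the cooled wrap's crystallinity as α, subtract it from one, and leave out anything that grows during reheating.

Here is how. Take the blend's liquid heat capacity as your baseline, integrate the cooling excess from the melt, and correct for the real PLA content. At each Celsius temperature, divide by 45.7 + 0.74T − 0.0011T² joules per gram. Where that ratio tops out, you have your crystalline fraction.

Now, many of you wanted α′, whose formula starts with 20.9 instead. You saw a peak under 100 degrees, but PEG allows α down there. You saw the exotherm, but does it tell you when the α′ appeared? It doesn't. A small amount can build up quietly during the heating scan itself.

Follow that mistake downstream. If the PLA is really 70% amorphous, you would enter about 60%. Oxygen travels through amorphous material, so your model would promise too good a barrier.

Tell the modeler that α is an assumption with limited direct support, and ask for X-ray confirmation before anyone chooses a film thickness.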